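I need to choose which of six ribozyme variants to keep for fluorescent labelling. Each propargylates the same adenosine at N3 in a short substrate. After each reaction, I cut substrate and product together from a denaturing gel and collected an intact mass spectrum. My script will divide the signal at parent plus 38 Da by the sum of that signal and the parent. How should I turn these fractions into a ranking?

Change the product window first, or you may rank noise. Gel purification takes N3-propargyladenosine through a ring-opened formamide (+56.03 Da) to a deformylated aminoimidazole (+28.03 Da), apparently almost completely.

Using intensities I at each mass shift, rank by (I28 + I38 + I56)/(I0 + I28 + I38 + I56). Expect I28 to supply nearly all the product signal. It counts as useful yield because the alkyne still reacts. Check your winner by confirming that a fresh crude reaction reads +38 and that its purified product gel-shifts after copper-catalysed coupling to biotin azide.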